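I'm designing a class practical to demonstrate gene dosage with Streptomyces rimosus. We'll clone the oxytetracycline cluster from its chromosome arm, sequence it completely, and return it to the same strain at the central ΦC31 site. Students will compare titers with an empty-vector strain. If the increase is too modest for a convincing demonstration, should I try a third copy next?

Most people would suspect a damaged clone, but your sequencing covers that. I'd look instead at how one manipulation changes both amount and placement. When the control has neither change, the intended one collects all the credit. Fly geneticists meet this when a silencing hairpin activates the energy sensor AMPK even without a target, possibly just by engaging the silencing machinery.

Your modest increase could likewise owe something to the cluster's new surroundings, leaving even less dosage effect to demonstrate.

A lone relocated cluster can produce as much as two copies. Other labs see no benefit from relocation, so find out for your strain before adding more. Delete the native cluster, confirm loss of production, and integrate one copy at ΦC31. Ferment several verified clones alongside your other strains, and pursue dosage only if two copies clearly beat the relocated one.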